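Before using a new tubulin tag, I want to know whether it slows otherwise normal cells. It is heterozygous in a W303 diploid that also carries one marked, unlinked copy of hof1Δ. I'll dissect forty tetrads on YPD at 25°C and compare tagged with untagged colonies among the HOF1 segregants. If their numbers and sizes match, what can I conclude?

Your cross puts a fragile genotype on rich medium, where a normally mild temperature can prove lethal. That misleads whenever the answer depends on recovering that genotype. W303 hof1Δ spores do die on YPD at 25°C, for reasons unknown, and anyone who wants them should dissect and maintain them on fully supplemented synthetic glucose medium, where most grow.

Your comparison, though, uses only HOF1 spores. Each tetrad supplies two, and they inherit the tag independently of the deletion, so the deaths favour neither group. Matching numbers and sizes would mean that the tag has no obvious cost to germination or growth under these conditions. Go ahead on YPD at 25°C, and compare the roughly forty tagged and forty untagged colonies that you should get.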